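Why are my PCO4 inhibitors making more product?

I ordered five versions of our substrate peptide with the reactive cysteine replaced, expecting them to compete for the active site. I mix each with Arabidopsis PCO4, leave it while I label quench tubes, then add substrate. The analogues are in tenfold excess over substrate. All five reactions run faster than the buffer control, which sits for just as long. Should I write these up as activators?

Rates like these can arise when PCO4 meets a substrate mimic before it meets substrate. Binding without turnover is thought to shift it into a more active conformation that outlasts the mimic's departure, although this is unproven. The boost can be several-fold and can hide real inhibition. Your buffer control shares the wait but never receives that boost.

Move the analogue into the substrate mix, so that the enzyme encounters both at once. Alongside, repeat your original order with a timed six-minute hold. Include buffer and an unrelated peptide in each arrangement, and sample early, because fast reactions leave the linear range sooner.

Calculate R as analogue rate over the corresponding buffer rate. Call inhibitors from simultaneous addition when R is below one beyond control scatter, then confirm by titrating in that order. A value near one does not rule out binding.

A higher R after the hold suggests priming. Before claiming it, check that it exceeds the unrelated peptide's effect, and compare absolute rates with freshly diluted enzyme, since your analogues might simply preserve activity during the wait.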